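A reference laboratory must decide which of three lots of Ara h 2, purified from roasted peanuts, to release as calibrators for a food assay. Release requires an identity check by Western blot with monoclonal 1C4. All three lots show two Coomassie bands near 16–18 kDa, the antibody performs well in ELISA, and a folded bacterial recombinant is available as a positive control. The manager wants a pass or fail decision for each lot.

The usual approach is to leave out reductant to preserve this disulfide-rich protein's epitopes, and to trust the blot if the control appears. That could fail every good lot. Antibody 1C4 can miss non-reduced Ara h 2 from roasted peanuts entirely while still detecting the recombinant. Performance in ELISA does not establish suitable blot conditions.

Base release on reduced samples. Mix three volumes of each lot with one of 4× buffer (200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue). Heat at 95 °C for 10 minutes and load 2 µg per lane on duplicate gels. Stain one, and blot the other with 1C4 at 1:1,000.

Two immunoreactive bands near 16–18 kDa support a pass for identity, even if a non-reduced portion is blank. Before rejecting a lot that stains but remains negative, check it with a polyclonal reagent. Assign calibrator concentrations by a separate assay, because 1C4 intensity relative to the recombinant does not measure amount.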